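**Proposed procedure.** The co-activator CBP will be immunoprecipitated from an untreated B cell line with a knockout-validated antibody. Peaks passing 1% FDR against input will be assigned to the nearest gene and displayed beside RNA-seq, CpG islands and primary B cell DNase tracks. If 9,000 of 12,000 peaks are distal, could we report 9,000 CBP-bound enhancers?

**Reviewer's comments.** Most readers would question the antibody first, but the knockout validation reasonably answers that. My concern is that a count of significant signals becomes a count of real objects. Beating a background does not establish that a signal will survive a different test.

With proteins that occupy open chromatin, as CBP does, a quarter or more of the calls can fall in closed regions. Nobody knows why, but these mostly distal peaks tend to fail ChIP-qPCR. Your figure could thus include some 3,000 doubtful enhancers, along with their supposed target genes.

Report only peaks supported by accessibility. The primary B cell map should serve, although it comes from a relative of your line.

1. Retain a peak only if its best 250 bp window overlaps a DNase-sensitive region.
2. Tally losses separately for distal peaks and those within 500 bp of a transcription start.
3. Assay about a dozen retained peaks, a dozen rejected peaks and a dozen open regions without peaks in two fresh ChIPs, counting twofold qPCR enrichment as bound.
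4. If only retained peaks commonly pass, report their distal members as candidate enhancers.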